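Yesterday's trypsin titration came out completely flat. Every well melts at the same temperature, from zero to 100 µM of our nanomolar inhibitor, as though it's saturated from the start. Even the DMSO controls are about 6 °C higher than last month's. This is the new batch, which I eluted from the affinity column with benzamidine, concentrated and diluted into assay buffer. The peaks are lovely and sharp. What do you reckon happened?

My bet is benzamidine carried over from the elution. Concentrating doesn't lower its concentration, and with a Ki around 20 µM, what remains after dilution can easily occupy and stabilize trypsin. That fits both the sharp peaks and the higher control Tm.

A nanomolar inhibitor at 100 µM should still compete with modest carryover, though, so work out how much reached the wells. Many millimolar could mask much of the shift. If it's only around 100 µM, suspect a second problem with the inhibitor stock or dispensing.

The quickest test is to desalt a small aliquot and melt it beside the untreated batch, plus last month's if you have any. Run each with DMSO alone, 100 µM freshly prepared inhibitor and benzamidine at your estimated carryover.

- If desalting lowers the Tm and restores the inhibitor shift, and adding benzamidine back raises the baseline, you have your answer.
- If desalting helps but benzamidine doesn't reproduce the effect, look for other carryover. Calcium stabilizes trypsin, and pH matters too. If both batches now melt high, remake the assay buffer.
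- If fresh inhibitor shifts the untreated batch, suspect yesterday's stock or plate. Inhibitor in the master mix would explain both the flat series and the high controls.

To clean up the batch, use two successive desalting columns, size exclusion, or dialysis against three changes of at least 100 volumes. Work cold, because trypsin starts digesting itself once the benzamidine is gone. For storage, 1 mM HCl with 10 to 20 mM calcium chloride suppresses autolysis. Freeze small aliquots and dilute into assay buffer just before use, keeping the final calcium constant.

Remeasure the protein afterwards, since benzamidine can inflate the UV reading, and check activity with BAPNA or your usual substrate. If the cleaned enzyme is active but still won't shift, an inhibition assay will tell you whether the compound is working.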